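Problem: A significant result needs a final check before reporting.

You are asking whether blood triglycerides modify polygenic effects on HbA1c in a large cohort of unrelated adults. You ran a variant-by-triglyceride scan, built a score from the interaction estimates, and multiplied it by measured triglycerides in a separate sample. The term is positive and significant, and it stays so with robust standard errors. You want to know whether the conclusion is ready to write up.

Possible cause: The same result can arise when HbA1c modifies genetic effects on triglycerides (TG), which are also heritable. In that case TG holds a component g×HbA1c, with g a genetic value. The interaction score learns g, and its product with TG holds approximately g²×HbA1c, which tracks the outcome by construction. Robust standard errors address unequal residual variance, but they cannot move a biased coefficient. A second cohort would reproduce the bias.

Remedy: Replace measured TG with its additive polygenic score inside the product only. That score is free of the troublesome component.

1. Standardize both traits, and assign 80% of people to discovery and 20% to a target set.
2. For every variant in discovery, fit HbA1c ~ aⱼGⱼ + TG + bⱼ(Gⱼ×TG) + covariates.
3. Add a second discovery scan, TG ~ dⱼGⱼ + covariates.
4. Form standardized target scores S_add = ΣaⱼGⱼ, S_int = ΣbⱼGⱼ and S_TG = ΣdⱼGⱼ. Continue only if S_TG predicts TG reasonably well.
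5. Fit HbA1c = β₀ + β₁S_add + β₂TG + β₃S_int + β₄(S_int×S_TG) + covariates + ε, and test β₄ = 0. Do not drop the main effects of measured TG or S_int.
6. Reverse the traits' roles and redo steps 2–5, including both scans.
7. Adjust for both directions and every trait pair examined.

Reading the outcome: A signal in a single direction favours that direction, as long as the opposite test was adequately powered. Signals in both may indicate that each trait modifies the other's genetic effects. If your original signal disappears, call it unresolved, since the score captures only some of TG and can miss real effects. None of these outcomes identifies a causal effect.

Further check: Validation of this remedy comes largely from simulations. Assess false positives and power in both directions by simulating null and one-way interactions on your genotypes, with and without residual variance that depends on the exposure.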